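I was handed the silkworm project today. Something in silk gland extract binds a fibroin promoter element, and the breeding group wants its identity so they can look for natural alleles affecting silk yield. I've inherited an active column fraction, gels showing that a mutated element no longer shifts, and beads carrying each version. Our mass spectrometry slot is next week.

If I simply compare the two beads, general DNA binders could swamp my list, and factor clinging to mutant DNA would look like background. I need cleaner samples and a control emptied of factor.

So I'll expose half to mutant beads and give its supernatant fresh wild-type beads. The control gets wild-type first, then its supernatant gets fresh mutant beads. Both lose sticky proteins, but only the control loses most of the factor. This isn't widely tested, so before submitting the second eluates I'll check that only the wild-type one shifts.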